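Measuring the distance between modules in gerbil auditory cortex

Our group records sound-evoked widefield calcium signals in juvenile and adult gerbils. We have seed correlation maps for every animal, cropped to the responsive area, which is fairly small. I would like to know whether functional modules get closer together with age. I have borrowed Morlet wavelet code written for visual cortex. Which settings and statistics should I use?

Best answer: The most important addition is a featureless control map for each gerbil. Wavelet code reports a best wavelength whether or not anything repeats. If the whole responsive area is active together, the cropped edge can drive the fit, and your age comparison may simply compare crops.

1. Filter broadly, for example passing 0.05–3.2 mm, since a narrow band can manufacture ripples. Look for recurring patches and a correlation curve that falls and rises again with distance. A steady fall suggests widespread activity.
2. Fit maps from a grid of seeds. Start with k = 7, 24 orientations and 0.005 mm steps over a range bracketing the spacing you expect. Average the best local wavelengths for each gerbil.
3. Set every pixel in that gerbil's crop to the same correlation and repeat the fit unchanged. If the code subtracts the mean, use a smooth, nonperiodic decay with noise matched to your data.
4. Within each age, compare real and control values with a paired test across gerbils. Give both values and a confidence interval for the difference.
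5. If one age looks doubtful, apply its crops to clearly modular maps. Recovering their spacing shows that the crops can reveal modules of that scale.
6. Compare ages as module spacing only if both have repeating patches and depart from their controls. Otherwise, state that spacing could not be established at the failing age.

The evidence for this artifact is thin and comes from ferret visual cortex, so your own controls must tell you how much it matters here.

A match with the control doesn't rule out modules, which could be masked or coincide with that wavelength. Widefield also blurs intermingled cells together. With two-photon imaging, compare pairs under 100 µm apart with pairs 300–400 µm apart. High correlations in both indicate widespread coactivation. Finally, limit your claims to sound-evoked activity.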